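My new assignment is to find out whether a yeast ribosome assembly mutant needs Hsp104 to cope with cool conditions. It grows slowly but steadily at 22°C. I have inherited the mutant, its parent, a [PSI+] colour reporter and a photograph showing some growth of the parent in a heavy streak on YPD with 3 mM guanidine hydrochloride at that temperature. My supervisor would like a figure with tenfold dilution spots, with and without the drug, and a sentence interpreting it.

It is tempting to equate missing spots with a need for Hsp104. That assumes the drug leaves normal cells alone, which is roughly true of 3 mM at 30°C. At 22°C, the parent itself may fail to make colonies. The photograph does not reassure me, since a heavy streak can grow where diluted cells cannot.

Cold is part of my question, so I cannot simply warm everything up. Extra nutrients will not help either. I need a dose established under my own conditions, particularly as the evidence is limited to qualitative observations in a few strains and supplies no proven dose for 22°C.

First, I will prepare one batch of agar at 0, 0.5, 1, 2 and 3 mM and spot both strains at the dilutions planned for the figure. These go in an incubator set to 22°C. Spare plates of the parent go at 30°C to expose any mistake in pouring.

Next, I will record colony sizes on the same days and keep the plates for latecomers. Relative plating efficiency is colonies on drug divided by colonies on plain medium, after correcting for dilution. I want the highest concentration that consistently leaves separate colonies. If the parent hardly grows, the dose is too high to judge the mutant.

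Then I will passage the reporter through single colonies at that dose and temperature, and score curing off the drug against untreated cells. If no tolerated dose cures, I will rely on genetics alone.

For the figure, I will divide each strain's treated growth by its untreated growth and compare the two ratios at 22°C.

Finally, I will delete HSP104 in both backgrounds and spot them without guanidine. My sentence will claim Hsp104 dependence only if the deletion reproduces the mutant's extra defect.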